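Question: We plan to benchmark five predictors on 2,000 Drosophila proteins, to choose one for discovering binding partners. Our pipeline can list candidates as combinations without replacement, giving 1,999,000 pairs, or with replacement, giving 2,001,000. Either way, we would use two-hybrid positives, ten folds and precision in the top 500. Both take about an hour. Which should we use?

Best answer: Those lists differ by a tiny class of candidates, but a top-ranked selection could consist entirely of that class. If its members succeed more readily, your score measures fondness for them along with skill, and the fondest contestant is flattered. Microscopists face something similar when comparing colocalisation: a plentiful protein can correlate better with a marker than a scarce one, probably just because its image is less noisy.

Your extra 2,000 entries are self-pairs, enough to fill the top 500 four times. In human two-hybrid maps they can be positive tens of times as often as other pairs. If flies are similar, a model that favours them could win while discovering almost no partners, and a fresh assay would back it up.

Use the list without replacement. Remove training pairs from the candidates and self-interactions from the held-out positives, then take each model's top 500. To see how much this matters in flies, compare self-interactions divided by 2,000 with other interactions divided by 1,999,000, and count the self-pairs in each unmasked top list. Evaluate the diagonal as a separate task, against random self-pairs and self-pairs ranked by each protein's number of training interactions.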